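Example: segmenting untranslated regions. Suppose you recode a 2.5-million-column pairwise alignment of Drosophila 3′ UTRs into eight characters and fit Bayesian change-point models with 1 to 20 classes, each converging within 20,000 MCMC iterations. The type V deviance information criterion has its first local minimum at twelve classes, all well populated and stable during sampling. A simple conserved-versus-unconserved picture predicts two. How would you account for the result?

I first ask what the recoding does besides marking conservation. Eight characters for aligned base pairs retain more than match versus mismatch: they also carry GC content and the kind of substitution. Two equally conserved segments can therefore belong to different classes because one is AT-rich, or because their transition/transversion ratios differ. Just three conservation levels crossed with four compositions would make twelve.

Could the fitting be manufacturing classes from noise? With 2.5 million columns, I wonder about that, but length makes the character frequencies better determined. The criterion penalises complexity, and the Bayesian model averages over uncertain boundaries. Superfluous classes tend to empty out, duplicate one another or wander during sampling, whereas these are all populated and stable. An imperfect criterion could shift the choice by a few classes, but inventing ten stable ones from a true two is implausible.

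Then I consider the dull steps of aligning, handling gaps and joining UTRs end to end. Joins can add boundaries, and misaligned patches can look unusually divergent. Those might contribute a small or fast-evolving class, but they would have to affect a large share of the alignment, in many different ways, to explain this result.

So I would take the result as real heterogeneity: these UTRs vary in composition and substitution pattern as well as in conservation, and two classes are too few to describe them. Differences in selective constraint, local mutation bias and the density of regulatory elements could all contribute. I would read twelve as a useful approximate description, since some classes may divide a continuum and need not have separate functions. My next step would be to plot each class's conservation, GC content and transition/transversion ratio to see what distinguishes it.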